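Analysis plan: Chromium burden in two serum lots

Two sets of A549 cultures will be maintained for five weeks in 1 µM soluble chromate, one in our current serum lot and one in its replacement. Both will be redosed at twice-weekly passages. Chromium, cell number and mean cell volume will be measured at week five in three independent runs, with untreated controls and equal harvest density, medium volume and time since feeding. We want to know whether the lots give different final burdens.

We will compare the measured week-five burdens directly. Each will be calculated as chromium amount divided by total cell volume, less untreated background. We will then report the geometric mean of the within-run ratios between lots, with its confidence interval.

Passaged cells can hold considerably less chromium after weeks of dosing than after one day, which matters when an early reading stands in for a late one. Both of our groups are measured after the same five weeks, so the ordinary paired comparison needs no adjustment for duration.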